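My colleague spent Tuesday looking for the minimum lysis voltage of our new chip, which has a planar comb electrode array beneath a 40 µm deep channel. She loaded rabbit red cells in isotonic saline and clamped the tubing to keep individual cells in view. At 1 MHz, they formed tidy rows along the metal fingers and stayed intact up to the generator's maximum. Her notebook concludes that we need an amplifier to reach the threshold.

The conclusion is premature, because clamping the tubing changed which fields the cells experienced. Those rows are what negative dielectrophoresis produces: cells are repelled from the finger edges and settle over the weak-field centres. Pumping would drag them across edge after edge, and the present generator might then suffice. Holding them longer would only invite thermal lysis.

She should repeat the search with the pump running at a mean speed of 1–2 mm/s. After at least 10 seconds of steady flow, with intact cells exiting, she should apply full voltage and film both ends. Scoring should wait several transit times, each being channel length divided by speed. A run passes when cells keep arriving, none emerge, and none pile up on the array. Cells must return with the power off, and an effluent count should confirm the pass.

She can then work downward about 1 V at a time, cooling between runs and discarding any that near 50 °C. The last passing voltage applies to that speed alone, so other speeds need their own series.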